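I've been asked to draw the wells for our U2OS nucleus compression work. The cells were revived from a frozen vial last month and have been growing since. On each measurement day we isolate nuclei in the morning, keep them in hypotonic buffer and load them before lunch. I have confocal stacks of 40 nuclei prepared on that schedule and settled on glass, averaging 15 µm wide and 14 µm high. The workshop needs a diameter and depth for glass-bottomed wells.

Do these stacks represent what we will load? I would doubt it if we banked isolated nuclei at −80 °C in 70% glycerol, since those can remain considerably smaller after dilution. Here the nuclei come from growing cells and are used the same morning. The frozen vial only started the culture. The imaged nuclei and the working nuclei have the same history, buffer and surface, so I can use the dimensions as they stand.

For diameter, I'll take the 15 µm mean and add 2 µm of clearance, giving 17 µm. For depth, 10 µm leaves an average nucleus standing 4 µm above the rim, where the cantilever can reach it.

Before sending the drawing, I'll look through the individual values to see whether the widest nuclei will enter and the shortest will protrude enough for our indentation. If the spread calls for it, I'll add a second well size. Otherwise the workshop gets 17 µm by 10 µm.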